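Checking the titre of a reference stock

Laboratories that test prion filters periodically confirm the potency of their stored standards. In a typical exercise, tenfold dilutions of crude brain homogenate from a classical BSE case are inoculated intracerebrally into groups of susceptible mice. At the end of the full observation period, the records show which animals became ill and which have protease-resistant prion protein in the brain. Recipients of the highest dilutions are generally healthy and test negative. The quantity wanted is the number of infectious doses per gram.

Negative brains need further scrutiny when animals have received vCJD or BSE blood products intravenously, because disease may then be confined to the spinal cord or lack detectable abnormal protein. This inoculum is classical brain homogenate delivered into the brain, for which standard brain testing is sufficient. Score the healthy, test-negative survivors as uninfected. Tabulate the proportion positive at each dilution, estimate the 50% endpoint by the Spearman–Kärber method, and take the reciprocal of the grams of brain inoculated at that endpoint. Report this titre with its confidence interval.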